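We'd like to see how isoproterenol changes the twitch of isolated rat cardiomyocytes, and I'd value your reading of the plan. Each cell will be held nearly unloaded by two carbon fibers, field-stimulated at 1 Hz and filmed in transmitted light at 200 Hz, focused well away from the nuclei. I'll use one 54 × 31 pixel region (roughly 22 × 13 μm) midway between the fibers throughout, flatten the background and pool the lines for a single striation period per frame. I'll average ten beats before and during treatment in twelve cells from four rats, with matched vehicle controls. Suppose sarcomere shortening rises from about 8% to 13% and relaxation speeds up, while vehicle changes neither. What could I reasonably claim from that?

Your region covers about twelve sarcomeres, so I first wonder whether its placement could shape the result. Sarcomeres can behave differently beside the fibers or nuclei, but you avoid both, and you compare the same region before and during treatment. Any local offset is therefore shared. Stronger contractions will move the midpoint very little in a nearly unloaded cell, so sampling different sarcomeres won't plausibly explain the change.

As for size, assuming a resting length of roughly 1.8 μm, shortening goes from about 0.14 to 0.23 μm, which a pooled period estimate resolves comfortably. Frames every 5 ms are ample for relaxation lasting roughly 100 ms or more, and the unchanged vehicle controls account for time and solution exchange. I'd analyse paired changes against vehicle, with cells nested within the four rats.

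You can reasonably claim that isoproterenol increases sarcomere shortening by about five percentage points, roughly 60%, and speeds relaxation in nearly unloaded rat myocytes at 1 Hz, the expected positive inotropic and lusitropic effects of β-adrenergic stimulation.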